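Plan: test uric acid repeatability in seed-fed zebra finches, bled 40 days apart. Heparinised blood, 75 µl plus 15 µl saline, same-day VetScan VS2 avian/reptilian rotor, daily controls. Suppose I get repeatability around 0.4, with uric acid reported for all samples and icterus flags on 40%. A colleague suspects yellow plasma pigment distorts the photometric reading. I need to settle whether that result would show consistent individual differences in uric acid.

The useful detail is that uric acid was reported for every sample. The VS2 assesses interference separately for each analyte and suppresses results that exceed its limits, so a sample can carry an icterus flag and still give a valid uric acid value.

In seed-fed zebra finches, yellow plasma is probably due mainly to carotenoids, since birds make little bilirubin. Carotenoids absorb mostly below 500 nm, whereas the uric acid reaction is read at longer wavelengths, with correction for sample background. Pigment could be consistent within a bird, but to create a repeatability of 0.4 it would have to account for about 40% of all variance. Errors small enough to escape suppression, roughly 10% or less, cannot plausibly do that when uric acid commonly varies severalfold among samples. The fixed 1.2-fold dilution leaves repeatability unchanged.

I will keep the flagged samples and report repeatability with its confidence interval, using a mixed model with bird as a random effect. Provided the interval is clear of zero, 0.4 would show moderately consistent individual differences in uric acid over 40 days.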